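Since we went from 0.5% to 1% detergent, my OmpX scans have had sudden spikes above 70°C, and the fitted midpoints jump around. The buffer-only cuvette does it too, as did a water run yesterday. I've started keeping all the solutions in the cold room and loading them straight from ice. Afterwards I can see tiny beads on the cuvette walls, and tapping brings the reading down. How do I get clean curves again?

Those beads are almost certainly air bubbles. Cold solutions hold more gas, which comes out on heating, and the extra detergent helps the bubbles persist. Spikes in plain water rule out the protein as the cause.

For the next run:

- Bring the buffer to room temperature and degas it under vacuum with stirring for 10 to 15 minutes. Do this before adding detergent, or it will foam.
- Add detergent and protein from concentrated stocks, mix gently, and spin for five minutes at about 15,000 g at room temperature.
- Pipette down the wall of a clean cuvette, stopping at the first stop, and tap out any bubbles.
- Cap the cuvette to limit evaporation and ramp at about 1°C per minute.

Test degassed water and degassed detergent buffer side by side before using more OmpX. If both still spike, clean the cuvettes with Hellmanex or swap them, since residue and scratches seed bubbles. If only the detergent blank misbehaves, return to 0.5%, and check the detergent's cloud point if you see a uniform haze.

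Without a vacuum line, heat the detergent-free buffer to about 80°C and let it cool in a full, closed bottle. Repeat the affected scans, because smoothing spikes near the transition won't give trustworthy midpoints.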